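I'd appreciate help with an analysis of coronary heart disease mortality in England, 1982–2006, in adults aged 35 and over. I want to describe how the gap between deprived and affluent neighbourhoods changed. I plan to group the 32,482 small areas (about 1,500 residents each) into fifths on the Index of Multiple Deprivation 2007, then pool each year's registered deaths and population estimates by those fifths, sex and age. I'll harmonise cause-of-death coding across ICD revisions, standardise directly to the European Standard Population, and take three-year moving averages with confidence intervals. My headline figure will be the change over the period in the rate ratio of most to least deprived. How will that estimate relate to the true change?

My first thought is that a 2007 ranking may misdescribe neighbourhoods in 1982. Some have gentrified and others declined, so the early extreme fifths would be somewhat mixed, shrinking the early ratio and exaggerating any widening. How much reshuffling would that take? If the true early ratio were 1.5 and rose to 1.9, producing a comparable rise by misclassification alone would require losing about 40% of the early contrast on the log scale.

I think that is unlikely. England's geography of deprivation is very persistent, most movement is between adjacent fifths, and each fifth pools about 6,500 areas. Assuming a rough correlation of 0.9 between early and late deprivation, a true 1.5 would appear as about 1.44. That would modestly enlarge a substantial widening without creating it. Fixed groups also mean I am following the same places throughout.

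I also wonder about circularity, since the index includes premature mortality from near the end of the period. However, the health domain carries only 13.5% of the weight, mortality is just one part of it, and it closely tracks income and employment deprivation. Removing it should move few areas between fifths.

I therefore expect your estimate to be close to the true change and right in direction, with perhaps a slight overstatement of widening. I would go ahead, describing it as the change between areas ranked by their 2007 deprivation. I would report rate differences alongside it, because with coronary mortality falling steeply, the ratio can rise while the absolute gap narrows.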